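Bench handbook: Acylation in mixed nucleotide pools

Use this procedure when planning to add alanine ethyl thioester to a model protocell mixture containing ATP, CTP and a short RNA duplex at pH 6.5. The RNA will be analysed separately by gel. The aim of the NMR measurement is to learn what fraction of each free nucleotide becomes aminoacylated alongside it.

1. Identify what each substrate represents. A 5′-phosphorylated nucleotide understates reactivity when it stands in for RNA's end. That job calls for the plain nucleoside, checked against 5′-AMP and a duplex because labs' results differ. Here, ATP and CTP are themselves the targets.
2. Incubate each at 20 mM with 200 mM thioester in 0.5–1 M MES at room temperature, using this strong buffer to hold pH 6.5.
3. Integrate the ester signals after 18–24 hours. Low yields answer the question asked, so keep the triphosphates and report their values as measured.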